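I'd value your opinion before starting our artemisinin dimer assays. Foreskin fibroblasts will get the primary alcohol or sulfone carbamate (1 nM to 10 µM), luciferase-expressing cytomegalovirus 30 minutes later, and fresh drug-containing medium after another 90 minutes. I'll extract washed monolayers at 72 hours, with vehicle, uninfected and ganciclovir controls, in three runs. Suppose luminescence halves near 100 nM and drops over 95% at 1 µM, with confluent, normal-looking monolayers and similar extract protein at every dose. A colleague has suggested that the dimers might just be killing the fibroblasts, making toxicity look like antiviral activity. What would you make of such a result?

The colleague's suggestion is reasonable in principle, because the reporter needs living cells and endoperoxides can be cytotoxic. The question is how much killing the numbers would require. For cell loss alone to explain them, about half the fibroblasts would have to die at 100 nM and over 95% at 1 µM. Dead fibroblasts round up and detach, and washing removes them, so the monolayer would be stripped and extract protein would fall sharply. Neither happens, even at 10 µM. A loss of roughly 10–20% might escape notice, but it could not produce a twentyfold fall in light.

A subtler possibility is that the cells remain attached but are too unwell to make protein. That would require a near-complete shutdown at 1 µM which left appearance and protein content unchanged after three days, even at ten times that dose. This is unlikely. Mild metabolic or cell-cycle effects remain possible, but a host effect that restricts the virus while sparing the cells would still be an antiviral mechanism.

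Selective killing of infected cells could be hidden if only a small fraction were infected. At the substantial infection levels usual for a single-cycle reporter assay, however, it would leave gaps and reduce protein, and it would not amount to general fibroblast toxicity in any case.

The result should therefore be read as real inhibition of cytomegalovirus, measured by its reporter, with an EC50 near 100 nM and over 95% suppression at 1 µM. The absence of overt toxicity at 10 µM suggests a selectivity window of roughly a hundredfold or more in these cells over 72 hours. A parallel viability assay would supply a formal CC50 or a lower bound for it, but the observations described already answer the objection, and the assays can proceed as designed.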